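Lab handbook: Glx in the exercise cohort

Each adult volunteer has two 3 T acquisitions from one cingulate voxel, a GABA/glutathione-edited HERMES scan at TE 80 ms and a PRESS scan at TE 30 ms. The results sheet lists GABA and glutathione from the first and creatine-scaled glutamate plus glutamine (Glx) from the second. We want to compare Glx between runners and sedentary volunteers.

1. Use the listed Glx, because it comes from short-TE PRESS. Trouble arises with HERMES Glx, where the sum spectrum usually has greater relative spread between adults than the GABA difference spectrum and can track linewidth. Neither reliably reproduces PRESS rankings, however rescaled. Labs report mixed results, so check agreement if you ever need to substitute.
2. Inspect fits and linewidths as usual, since poor spectra can distort any estimate.
3. Run the ordinary group comparison and report its confidence interval, because you already have the preferred measure.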